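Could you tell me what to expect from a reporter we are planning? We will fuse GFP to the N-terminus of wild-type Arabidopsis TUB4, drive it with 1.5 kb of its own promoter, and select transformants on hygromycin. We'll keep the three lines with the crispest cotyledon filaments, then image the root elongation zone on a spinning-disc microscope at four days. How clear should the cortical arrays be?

You would be choosing lines in one organ and using them in another. That matters for any label that must be assembled into a structure. A cell can make the tagged protein yet leave it unincorporated, so success in one tissue doesn't guarantee success in the next.

For this fusion, the direction of the difference is known. Expect good filaments in the cotyledons and a diffuse cytosolic glow in the roots. Your three best lines could make perfectly normal root cells appear to lack cortical arrays. Screening more transformants is unlikely to help, and driving the fusion from 35S reduces growth and survival.

Keep your promoter and tag, but change Thr166 to alanine, counting from tubulin's own initiator methionine. T166A gives strong root labelling, probably because the site can no longer be phosphorylated. Native-promoter lines are reported to grow normally, although that evidence is qualitative, so compare root elongation and twisting with untransformed plants. Examine about ten independent T166A lines, and choose your three by their filaments in the root elongation zone itself.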